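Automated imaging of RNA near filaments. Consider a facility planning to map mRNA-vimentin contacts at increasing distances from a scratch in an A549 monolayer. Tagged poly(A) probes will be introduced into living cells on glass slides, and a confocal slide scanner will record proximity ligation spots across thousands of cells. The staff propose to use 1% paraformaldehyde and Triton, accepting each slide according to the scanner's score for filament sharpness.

Sharp filaments do not certify a ligation assay. Methanol followed by acetone produces more mRNA-vimentin spots than 1% paraformaldehyde followed by Triton, even with microtubule-stabilizing buffer, while filament staining and probe volume remain similar. Solvents might expose real contacts or create some, so the map is relative. Substantial signal with untagged probes or depolymerized vimentin would be grounds to reconsider the preparation. Otherwise, the facility should allow 15 minutes of recovery, apply cold methanol for 10 minutes and cold acetone for 2, and assess slides by spots per probe volume.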